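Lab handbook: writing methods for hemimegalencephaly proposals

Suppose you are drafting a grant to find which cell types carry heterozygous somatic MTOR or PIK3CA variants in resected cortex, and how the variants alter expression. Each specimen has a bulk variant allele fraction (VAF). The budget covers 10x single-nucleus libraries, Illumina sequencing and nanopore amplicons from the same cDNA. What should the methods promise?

The customary method, barcode matching followed by consensus, can call severalfold too many mutant nuclei relative to bulk DNA in MTOR dysplasia, while PIK3CA calls can fall short. Commit to these steps.

1. Genotype a barcode-matched set and a strict set whose UMIs also appear in the target gene's Illumina reads, so they can be compared.
2. Test both against 2 × VAF × mean(1 − 0.5^n), since strictness is no guarantee of accuracy. Here n is each genotyped nucleus's UMI count at the site, and equal allele expression is assumed.
3. Raise read and UMI thresholds for a severalfold excess. If strict calls are high, remeasure VAF and run verified variant-free material to test both benchmark and assay. For a shortfall, treat reference-only nuclei as uncertain.
4. Name carrier types from strict calls. Use barcode-matched calls for expression only within those types, gaining coverage, and confirm effects with strict calls if only the larger set runs high.
5. Budget for single-nucleus DNA genotyping, because microglial carrier status is contested. Test surviving mutant microglia before excluding them.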